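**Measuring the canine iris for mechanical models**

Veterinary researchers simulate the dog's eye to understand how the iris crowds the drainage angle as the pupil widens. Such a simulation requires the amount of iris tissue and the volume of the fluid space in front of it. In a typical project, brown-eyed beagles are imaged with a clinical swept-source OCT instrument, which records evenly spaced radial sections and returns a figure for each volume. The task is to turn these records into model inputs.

A model built directly on the returned figures is likely to contain too little iris, particularly beside the angle it is meant to explain. Pigment attenuates the beam, leaving the root and posterior surface faint, while the pupil margin merges visually with the lens. Software therefore tends to stop short of the real edges. The error is systematic and survives both good imaging and averaging. In older people it amounts to roughly 7-10% of the iris, against an excess of only about 1% in the chamber.

The remedy is to edit every section before calculating anything. Begin with the root, extending it until it meets the ciliary body. Continue the iris boundary to the pupil margin and along the outer border of the posterior pigment epithelium. Next, move the angle recess to its true apex, since a recess placed back on the ciliary body enlarges the chamber. Finally, adjust the anterior lens surface and have a second observer examine the work.

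Each volume then follows from

V ≈ (π/N) Σ(A × r),

where N is the number of full-width sections, the sum covers all 2N half-sections, A is the enclosed area, and r is the distance of its centroid from the scan axis. The factor r explains why the root matters most. An area missed 6 mm from the axis removes three times as much volume as the same area missed at 2 mm.

Editing should normally enlarge the iris and leave the chamber nearly unchanged. Re-examine the boundaries if the iris decreases or the chamber moves by more than a few percent, remembering that even skilled observers locate the root imperfectly.

The human shortcut of adding 3-3.5 µL is tied to particular software and cannot be assumed for dogs. For a large collection, edit a representative sample, take the mean of the edited-minus-automatic differences as a local offset, and label the adjusted values as estimates. Run the simulation across the range of those differences to see whether its conclusions hold.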